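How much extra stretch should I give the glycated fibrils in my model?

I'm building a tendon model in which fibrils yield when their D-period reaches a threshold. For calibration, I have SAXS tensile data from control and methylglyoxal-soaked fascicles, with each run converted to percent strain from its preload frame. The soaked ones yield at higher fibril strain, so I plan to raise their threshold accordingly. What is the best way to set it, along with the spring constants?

Best answer: Compare the preload periods, D₀, before raising anything. Methylglyoxal can shorten D₀ by 1–2 nm, approaching a native fibril's entire extension to yield. Your higher strains could therefore come from a shorter start, with the threshold unchanged.

If D₀ differs, give each group its own starting period. Recover every run's yield period as D = D₀(1 + strain), with strain as a fraction, and raise the threshold only if those absolute values support it. Calibrate the springs from the maximum slope of smoothed fibril stress against D, in MPa/nm. Keep percentages as a secondary output.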